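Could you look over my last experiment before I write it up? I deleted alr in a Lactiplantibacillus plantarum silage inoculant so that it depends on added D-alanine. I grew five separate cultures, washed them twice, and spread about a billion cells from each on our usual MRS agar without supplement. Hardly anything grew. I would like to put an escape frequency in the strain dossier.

First check for escapees whose walls are too weak to survive on ordinary agar.

1. Split each washed culture between MRS and MRS containing 100 g/L sucrose and 5 mM magnesium sulfate, with D-alanine-supplemented versions for viable counts.
2. Count until no more colonies appear, then restreak each on the selective agar that produced it.
3. Calculate confirmed escapees per viable cell on both media, and base the dossier on the larger value.

Unprotected plates can undercount E. coli escapees about tenfold. This adaptation is unvalidated for your species, so check that supplemented cells grow well on it.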